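The enzyme mix USER II is meant to snip open DNA hairpins before sequencing. It works on hairpins alone, yet falters in the used reaction mixture that attached them to the sample, probably hindered by something left there.

Fluorescent bacteria are meant to reveal membrane-damaging antibiotics. Acidic culture liquid full of lactate can scramble their signal despite buffering, though how is unknown. Both tools succeed under tidy conditions and stumble over what real samples bring.

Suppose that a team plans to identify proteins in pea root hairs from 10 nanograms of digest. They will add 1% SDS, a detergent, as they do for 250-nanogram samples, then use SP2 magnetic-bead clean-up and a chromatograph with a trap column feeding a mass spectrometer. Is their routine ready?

Once more, success under easier conditions is vouching for a mixture whose leftovers may smother the readout. The detergent stands where the spent liquids stood, and traces of it probably explain what follows: about three quarters of identifications vanish, making root hairs look poor in proteins.

Although 250 nanograms can tolerate 5% SDS, ten can tolerate only about 0.1%. The team should change additives before starting. Polyethylene glycol (PEG), mixed equally from sizes 200, 400, 600, 3000, 4000 and 8000, can yield roughly a tenth more identifications than skipping clean-up entirely. They should omit the SDS, add this blend at 0.01–0.1% before the beads, and confirm the benefit against unprocessed digest with the trap still fitted.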